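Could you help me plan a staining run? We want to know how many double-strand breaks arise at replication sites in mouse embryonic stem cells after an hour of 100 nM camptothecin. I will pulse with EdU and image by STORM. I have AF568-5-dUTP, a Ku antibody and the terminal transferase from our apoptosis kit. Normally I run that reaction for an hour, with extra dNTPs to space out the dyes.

Make the fluorescent nucleotide the majority and let the reaction run overnight. Terminal transferase (TdT) seems to incorporate bulky dye-dUTP far more slowly than your spacers, so some tails probably contain no dye. An apoptotic nucleus has enough ends to glow regardless, but you lose a break with each dark tail.

1. After the drug and EdU pulse, pre-extract, fix and wash.
2. Make about 100 µL per coverslip of TdT buffer with 50 µM AF568-5-dUTP, 10 µM natural dNTPs and about 4 µL of kit enzyme.
3. Leave it on for 12 hours at 37 °C in a dark, well-humidified box.
4. Give three PBS washes and block for 30 minutes. Only then do the EdU click reaction and Ku staining, followed by imaging.
5. Tune the reaction on identically treated coverslips by changing time and dNTP concentration. Pick conditions where background-subtracted cluster counts flatten out and a no-TdT control stays low. Brightness is secondary. The recipe was optimized qualitatively in a single laboratory, and it is unclear whether 10 µM means each dNTP or all together, so begin with the total.
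6. Test specificity, since TdT also extends other free 3′ ends. An hour of 200 ng/mL neocarzinostatin should raise overlap with Ku. Four hours of 1 mM hydroxyurea, which stalls forks with little breakage, should not, though you should confirm that your cells tolerate it.
7. Allow for crowding by randomly repositioning one channel's clusters inside each nucleus about 20 times. Divide the observed overlap count by the mean shuffled count, so that chance equals 1.

Compare that ratio with untreated cells, which already exceed chance at replication sites. With camptothecin, overlap with EdU may reach roughly three times chance or more. Report your counts as detected breaks, because the fraction of all ends captured is unknown.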